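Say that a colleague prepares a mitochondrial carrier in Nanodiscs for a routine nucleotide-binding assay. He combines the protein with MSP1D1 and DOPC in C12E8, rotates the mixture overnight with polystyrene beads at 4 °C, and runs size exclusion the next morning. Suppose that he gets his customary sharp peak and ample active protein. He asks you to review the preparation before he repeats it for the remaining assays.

Most people would simply repeat the preparation unchanged, and that is the right decision here.

The combination of DOPC, C12E8 and a cold incubation does resemble one that causes trouble. When methyl-β-cyclodextrin is used to remove that detergent, cooler assembly gives fewer and less uniform empty discs, even with a lipid that remains fluid. For that procedure, the sensible default is 10–15 minutes at about 30 °C, with confirmation that any embedded protein keeps its activity.

Your colleague, however, removes detergent with beads. The advice about warming concerns cyclodextrin, and it gives no reason to abandon a cold bead or dialysis protocol that works. His plainly does work, since it provides a sharp peak and more than enough active carrier for its purpose. There is nothing for a change of temperature to repair, and no call to spend protein on additional comparisons.

Approve the preparation as written. He should keep the overnight rotation at 4 °C, collect his usual fractions and carry on with the binding assays.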